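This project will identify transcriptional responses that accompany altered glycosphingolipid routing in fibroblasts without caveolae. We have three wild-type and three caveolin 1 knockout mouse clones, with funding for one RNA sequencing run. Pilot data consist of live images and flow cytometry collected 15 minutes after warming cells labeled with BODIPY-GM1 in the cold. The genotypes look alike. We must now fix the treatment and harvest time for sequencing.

**Exposure.** Cells will receive 5 µM albumin-complexed BODIPY-GM1 continuously for 3 hours at 37 °C, followed by washing and a 1-hour probe-free chase at 37 °C. The pilot condition would probably sample cells before any missorting exists, because the slow caveolar route contributes little to early uptake. Delaying harvest after a cold pulse supplies no further lipid and will not be assumed equivalent.

**Imaging endpoint.** Sister dishes will receive 20 nM LysoTracker Deep Red late in the chase. We will divide background-corrected BODIPY signal in LysoTracker-positive regions by the whole-cell signal and summarize by clone. Flow cytometry will measure retention.

**Controls.** Ice-bound and 15-minute samples will be repeated and are expected to match across genotypes. Albumin-only cultures will provide each clone's expression baseline.

**Decision rule.** Findings differ among laboratories and rest mainly on qualitative fibroblast imaging. Sequencing at the end of the chase will therefore proceed only if our knockouts reproducibly show greater lysosomal accumulation. We will test the genotype-by-treatment interaction and restrict conclusions to lipid excess.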